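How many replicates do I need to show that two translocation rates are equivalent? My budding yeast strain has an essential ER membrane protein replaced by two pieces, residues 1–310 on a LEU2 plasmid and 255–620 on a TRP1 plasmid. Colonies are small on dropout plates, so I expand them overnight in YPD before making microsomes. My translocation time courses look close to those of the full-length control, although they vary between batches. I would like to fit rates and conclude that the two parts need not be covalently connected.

First remake the microsomes from cells kept under selection for both plasmids at every stage, including that last overnight culture. More replicates of the present procedure could just give you a more precise wrong answer.

Your pieces share residues 255–310. Recombination in that coding segment can restore the intact gene, and a cell that has it no longer needs the second plasmid. Survival in YPD demands only the protein's function. Full-length protein can appear within one night, pulling your rate towards the control and producing the very equivalence you hope to show.

1. Return to a stock that has never been expanded in YPD. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan for all plates, starters and flasks, beginning at 30°C.
2. Measure the doubling time, Ts, in that medium. Allow Ts × log2(target OD/starting OD) for each stage. With a six-hour doubling time, going from 0.1 to 0.8 takes eighteen hours.
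3. Grow a full-length control carrying both markers in the same medium. Harvest in logarithmic phase, and use larger volumes if you are short of membranes.
4. Immunoblot every preparation beside the control, using antibodies that recognise both pieces. Discard any split-strain batch with a full-length band, and be suspicious of unusually fast cultures. Selection probably works by removing recombinants that have lost a marker, so those keeping both could slip through.
5. Fit rates from the clean batches only. Choose your equivalence margin in advance, and use the variation between those independent cultures to set the replicate number.

The evidence for overnight reversion is limited, and recombination is the likely explanation rather than a proven one. You can check your own case by blotting leftover YPD microsomes beside the new ones.

Don't assume that trimming the overlap is an easy fix, either, because both pieces may need it for stable expression.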